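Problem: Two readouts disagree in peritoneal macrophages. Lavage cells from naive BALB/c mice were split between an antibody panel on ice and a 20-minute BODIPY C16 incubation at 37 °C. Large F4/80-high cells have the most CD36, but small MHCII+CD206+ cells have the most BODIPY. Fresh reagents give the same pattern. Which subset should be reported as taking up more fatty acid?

Report the MHCII+CD206+ subset, comparing BODIPY within each mouse. Cold CD36 staining and size rank these populations backwards. MHCII-high cells gain surface CD36 during 20 minutes at 37 °C, possibly from internal stores. To check, stain warmed and chilled aliquots, subtract background, and divide warm by cold for each subset. A result above one suggests that chilled staining underestimates available receptor. For supporting evidence, use intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts, which all track uptake here. Claim that CD36 causes the difference only after blocking or deleting it.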